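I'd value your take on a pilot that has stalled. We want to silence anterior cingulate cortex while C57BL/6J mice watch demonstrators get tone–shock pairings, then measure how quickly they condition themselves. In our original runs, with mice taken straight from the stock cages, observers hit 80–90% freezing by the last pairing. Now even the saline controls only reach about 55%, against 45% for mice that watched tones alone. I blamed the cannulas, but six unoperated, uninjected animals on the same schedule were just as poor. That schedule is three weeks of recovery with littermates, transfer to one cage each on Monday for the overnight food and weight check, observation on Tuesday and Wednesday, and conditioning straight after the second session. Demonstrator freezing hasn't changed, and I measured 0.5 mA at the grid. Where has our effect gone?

My best bet is Monday's move to single cages. Your original observers came straight from group housing, whereas these are alone before and between observation sessions. In C57BL/6J, isolation starting just 24 hours before observation can weaken the boost that watching gives, chiefly during the observer's own conditioning, which is where your effect has gone. The mechanism is unknown and the effect is less certain in adults, so confirm it as below. The unoperated animals shared that move, and they argue against cannulas or injections as the cause. Unchanged demonstrator freezing and a verified current make the shock an unlikely culprit.

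Keep observers with their littermates through to conditioning, including Tuesday night, and separate them only briefly for procedures. Holding each alone for about 15 minutes just before conditioning is fine. Weigh them individually and measure food per cage, or, if individual intake is required, do that check after conditioning, or failing that at least a week earlier. Regroup males cautiously, as they may fight. If they must be separated, try a perforated divider in the home cage, and validate that first.

The next candidate is the food check itself, if it involves any restriction, in which case restore free feeding. After that, check whether the new schedule changed who demonstrates or when you condition. Strangers can evoke weaker responses than cagemates, so match the original familiarity, age and interval between observation and conditioning.

To settle it, split unoperated, age-matched mice between staying grouped and Monday separation, with demonstration and tone-only groups in each, all freely fed and run together. The tone-only groups tell you whether isolation reduces the benefit of watching or conditioning in general. Start with 8 to 10 per group from several cages, which should reveal a return to 80 to 90%, though a formal interaction test may need more. Compare the observer advantage across all pairings, because the last one alone can miss faster learning. If only grouped observers recover, you have your answer. If both recover, suspect the food check. If neither does, repeat the original protocol exactly with fresh stock mice, then add back the three-week wait and its handling.

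Hold off on more surgery until the effect returns, since a ten-point gap leaves little for silencing to remove. Then confirm it in a small, group-housed saline cohort, using low-profile screw caps to limit chewing.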